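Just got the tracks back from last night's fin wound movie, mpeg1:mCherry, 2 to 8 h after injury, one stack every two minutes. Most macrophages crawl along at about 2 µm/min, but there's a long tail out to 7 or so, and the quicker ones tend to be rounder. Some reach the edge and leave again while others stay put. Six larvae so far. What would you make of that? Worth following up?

Yes, it's worth a modest follow-up, but first check that the quick cells are macrophages. The common mpeg1:mCherry line (gl23) can also label some neutrophils, which are faster and rounder and peak at the wound during your movie. Cross to mpx:GFP (i114) and score cells filled with both colours in single slices as neutrophils, keeping red cells with only green inclusions as macrophages. The overlap varies between lines, so see whether your speed tail survives among the red-only cells.

They could also be ordinary macrophages switching behaviour. Rounder cells moving faster fits amoeboid migration, and both staying and leaving are normal at a wound. A long speed tail alone doesn't imply two populations.

Meanwhile, watch the twenty fastest tracks. At 7 µm/min, a cell moves 14 µm between frames, enough for the tracker to swap neighbours. Check for drift too, and inspect the round cells in z, since projections can disguise elongation.

If the tracks hold up, plot speed and circularity along each one. Cells that alternate between fast and slow suggest switching, while consistently fast cells suggest neutrophils or a macrophage subset. Then split by time since injury and distance from the edge, because cells may simply slow on arrival. Define a wound zone, say 50 µm deep, and ask whether approach speed predicts residence time, treating cells still there at 8 h as censored. Use larvae as your replicates, and look for the same trend in at least five of the six.

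For the next movie, I'd include an hour at 30 to 60 second intervals and a few uncut siblings. If staying versus leaving holds among red-only cells, use tnfa:GFP in a separate cross and image to about 16 h, allowing time for GFP to appear. Early behaviour predicting later activation would be a result to build a project on.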